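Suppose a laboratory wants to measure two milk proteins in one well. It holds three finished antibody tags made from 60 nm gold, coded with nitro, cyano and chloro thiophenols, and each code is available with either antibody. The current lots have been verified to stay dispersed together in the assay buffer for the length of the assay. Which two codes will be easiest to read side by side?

Reporter choice can destroy a colloid during coating. In dilute borate, about 4 µM para amino, hydroxy or methoxy thiophenol aggregates 60 nm citrate gold despite being polar, so new tags are normally shortlisted by Hammett σp, well above the boundary near −0.2. Here, however, no coating remains to be done, and the mixture's stability is already known. Band separation is the right criterion. Overlay the spectra and find a strong, unobstructed band for each tag. Use nitro at 1336 cm⁻¹ for one protein and cyano at 2225 cm⁻¹ for the other.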